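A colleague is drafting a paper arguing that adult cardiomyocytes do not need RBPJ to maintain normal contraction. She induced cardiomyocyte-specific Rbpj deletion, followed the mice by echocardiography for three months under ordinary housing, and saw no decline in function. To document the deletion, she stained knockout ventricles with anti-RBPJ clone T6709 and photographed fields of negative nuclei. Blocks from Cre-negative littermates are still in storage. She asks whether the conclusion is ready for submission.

She should restain both genotypes with a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4, before calling the protein dispensable. Normal contraction supports that claim only if RBPJ was actually lost, and her photographs cannot establish this. In sections, T6709 reports Notch activation, and resting adult myocardium is almost unstained even with its RBPJ intact. A failed induction could therefore explain both the negative nuclei and the normal echocardiograms.

For the repeat, she should identify cardiomyocyte nuclei with mouse anti-α-actinin, wheat germ agglutinin and DAPI. Littermate cardiomyocytes must show clear nuclear RBPJ, and non-myocytes in the knockouts must remain positive. She can then divide the positive fraction of cardiomyocyte nuclei in knockouts by that in littermates and subtract the result from one. Extensive loss would support her argument under these conditions, whereas modest loss would leave it open.

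Not every laboratory sees the same behavior from these clones, so she should also run them side by side on the stored littermate tissue.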